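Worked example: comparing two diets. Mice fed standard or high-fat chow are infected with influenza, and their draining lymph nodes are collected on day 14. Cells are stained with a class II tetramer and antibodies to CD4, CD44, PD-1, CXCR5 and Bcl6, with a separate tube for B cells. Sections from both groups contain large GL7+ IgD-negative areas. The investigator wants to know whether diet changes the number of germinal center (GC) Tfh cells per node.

Most people would count the antigen-specific PD-1^hi CXCR5^hi Bcl6-positive cells and report them as GC-Tfh. For these samples, that is the right approach.

The label misleads when nodes are taken before GCs form. Around days 6–7 of influenza infection, the same gate already holds cells whose Bcl6 is only about that of intermediate PD-1+ CXCR5+ cells, far below the mature level. Here the only harvest falls at the usual GC peak, and the sections show developed GCs in both groups. No sample from before GC formation enters the comparison, so the count can proceed normally.

1. Record the total viable cell count for each node preparation.
2. Gate live, single CD4+ cells, followed by tetramer-binding CD44^hi cells.
3. Draw the PD-1^hi CXCR5^hi gate above the intermediate population, and apply it unchanged to both diets.
4. Inspect the Bcl6 stain as usual, overlaying the gated cells on naive and intermediate cells. The gated cells should be clearly the brightest. Laboratories differ in their findings on how closely Bcl6 follows these gates, and this overlay checks the point in your own mice.
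5. Calculate GC-Tfh cells per node as total viable cells × (gated events / live single-cell events). Also report their percentage among antigen-specific cells.
6. Compare the diets with the mouse as the experimental unit, giving the size of the difference and its confidence interval. Show the GC B cell counts alongside.

Both numbers and percentages are useful, because a diet that alters node size can change one without changing the other. The result can be reported directly as GC-Tfh abundance on day 14. Answering this question requires no additional harvests.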